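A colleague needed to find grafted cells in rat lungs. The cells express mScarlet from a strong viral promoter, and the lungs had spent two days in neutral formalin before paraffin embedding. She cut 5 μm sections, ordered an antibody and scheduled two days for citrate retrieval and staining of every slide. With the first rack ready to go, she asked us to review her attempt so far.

A report that these grafts could be found only with antibodies might well be wrong. Processing dims mScarlet, but a heavily loaded cell can stand out on what remains. Hot citrate may destroy that remainder before anyone sees it.

She should spend an hour looking first, with adjacent sections held back. Taking one grafted and one ungrafted lung section, she should just melt the wax at about 60°C and clear it in xylene twice, for 3 minutes each. After 3 minutes each in 95% ethanol, 75% ethanol and water, the slides go straight into aqueous antifade with DAPI. She should promptly take widefield images in the red channel, using one exposure just below saturation for both. Convincing grafts have cell outlines and clearly outshine the control. Objects that also glow green are probably autofluorescent.

Support comes from qualitative work in mouse lung, and other labs report mixed outcomes. She should therefore compare a known positive rat section with its immunostained neighbor, and use the antibody wherever the signal is faint or missing.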